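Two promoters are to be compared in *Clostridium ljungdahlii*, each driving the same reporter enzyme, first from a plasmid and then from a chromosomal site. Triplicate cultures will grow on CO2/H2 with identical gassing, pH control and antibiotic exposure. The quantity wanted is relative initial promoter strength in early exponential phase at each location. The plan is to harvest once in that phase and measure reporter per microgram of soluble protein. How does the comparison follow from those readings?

An early harvest can mislead when choosing a final producer, because plasmid and integrated pathway levels can diverge by stationary phase. Here the target is initial strength, which later changes cannot affect.

Write early reporter abundance as E = kP, where P is promoter strength and k combines copy number, translation, degradation and dilution by growth. Assume k is equal for both promoters at a given location. It then cancels, giving P₁/P₂ = E₁/E₂.

Take the single early exponential harvest as planned, and report the ratio of mean abundances for each location.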